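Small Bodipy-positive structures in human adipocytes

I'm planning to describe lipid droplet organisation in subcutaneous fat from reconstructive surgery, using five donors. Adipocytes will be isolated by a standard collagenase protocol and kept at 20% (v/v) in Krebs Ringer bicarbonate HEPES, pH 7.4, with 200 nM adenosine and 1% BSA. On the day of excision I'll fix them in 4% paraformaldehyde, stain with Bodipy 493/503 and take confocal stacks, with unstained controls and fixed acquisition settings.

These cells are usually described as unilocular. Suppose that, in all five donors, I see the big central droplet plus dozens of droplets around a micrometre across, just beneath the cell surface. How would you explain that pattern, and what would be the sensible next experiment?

An adipocyte's cytoplasm forms a thin rim around the central droplet and contains the endoplasmic reticulum where triglyceride is made. Any new droplets must therefore lie just beneath the surface. "Unilocular" describes the dominant feature in routine histology, where micrometre droplets are easily missed.

Could isolation create them? Collagenase digestion stresses cells, and lipolysis followed by re-esterification can generate small droplets. Little lipid would be needed, and five donors would share any procedural effect. However, conspicuous droplet formation by this route generally involves sustained lipolytic stimulation or fatty acid loading. Here adenosine restrains lipolysis, albumin captures released fatty acids, and fixation is on the same day. Isolation might shift the counts, but is unlikely to create the whole population.

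Oil from ruptured cells could also stick to the surface and take up Bodipy. That would tend to give variably sized, external blobs, which fits poorly with consistently small droplets beneath the surface.

The likeliest explanation is a real population of small cytoplasmic droplets alongside the central store, plausibly sites of triglyceride synthesis and turnover, although static images cannot establish their function. The sensible next experiment is a fluorescent fatty acid pulse-chase in live cells, with and without DGAT inhibitors, followed by perilipin 1 and plasma membrane staining. Early, DGAT-dependent labelling of perilipin-coated small droplets, followed by accumulation in the central droplet, would support a role as intermediates in storage. A piece of tissue fixed at excision can be stained alongside to establish their abundance in situ.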